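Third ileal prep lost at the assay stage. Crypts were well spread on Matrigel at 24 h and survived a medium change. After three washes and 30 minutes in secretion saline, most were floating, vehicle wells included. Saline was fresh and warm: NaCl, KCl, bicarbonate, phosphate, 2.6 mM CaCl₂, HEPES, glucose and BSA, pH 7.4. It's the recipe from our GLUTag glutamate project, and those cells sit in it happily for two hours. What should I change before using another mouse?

Your recipe lists no magnesium, and that is my best bet. It was probably omitted to unblock NMDA receptors. GLUTag cells tolerate that, but established crypts can lift rapidly, probably because integrins need magnesium to grip Matrigel and calcium substitutes poorly. Add 1.2 mM MgCl₂ to both wash and secretion saline.

Washing is the other suspect, so pipette slowly down the wall and never let wells dry.

Use spare crypts, or a few wells of the next prep, to compare saline with and without magnesium, plus culture medium, all washed identically. Photograph after washing and at 30 and 120 minutes. Loss only without magnesium settles it, whereas loss everywhere calls for fewer washes and fresh Matrigel.

If you need NMDA responses, lower magnesium only during stimulation. There is no established safe minimum, so pilot 0.6, 0.3 and 0.1 mM and take the lowest that matches 1.2 mM for attachment, LDH leakage and control secretion. If none does, keep 1.2 mM and mildly depolarise with KCl, using matched controls.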